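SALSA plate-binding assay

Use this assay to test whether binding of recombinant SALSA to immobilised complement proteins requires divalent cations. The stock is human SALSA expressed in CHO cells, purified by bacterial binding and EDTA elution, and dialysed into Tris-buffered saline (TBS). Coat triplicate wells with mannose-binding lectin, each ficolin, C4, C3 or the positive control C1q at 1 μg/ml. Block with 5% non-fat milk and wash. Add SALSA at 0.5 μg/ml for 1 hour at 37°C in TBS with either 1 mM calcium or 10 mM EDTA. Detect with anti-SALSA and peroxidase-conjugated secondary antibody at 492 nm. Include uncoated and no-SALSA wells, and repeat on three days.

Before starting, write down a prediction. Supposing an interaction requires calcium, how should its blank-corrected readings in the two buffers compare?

The comparison depends on free calcium being available in one buffer and absent from the other. The SALSA was eluted with EDTA, which could mask a difference if enough reached the wells to chelate the 1 mM calcium. However, dialysis removes nearly all of it, and dilution to 0.5 μg/ml lowers it further. Even 10 mM EDTA, reduced a modest hundredfold by dialysis and tenfold by dilution, would leave roughly 0.01 mM, tying up only 1% of the calcium. In the other buffer, 10 mM EDTA far exceeds any calcium remaining from the milk after washing.

A calcium-dependent interaction can therefore form in the calcium buffer, whereas in EDTA the SALSA stays unbound and is washed away, leaving little for the antibodies to detect.

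Blank-corrected absorbance at 492 nm should be clearly positive with 1 mM calcium and much lower with 10 mM EDTA on all three days, falling close to zero if the requirement is absolute.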